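Dear colleague, how much fluorescence can outlast a cell?

Fly brains carrying a fluorescent lactate sensor seem to demand live imaging. Yet resting differences between genotypes remain readable after brief cold fixation, possibly because the sensor is held in shape.

Likewise, mouse brain cells bright with green fluorescent protein stay visible through ethanol and xylene, unfixed, if the brain is perfused and soaked with sucrose before freezing, which may limit leakage. In both, the feature detected is hardier than the specimen. Now consider your plan.

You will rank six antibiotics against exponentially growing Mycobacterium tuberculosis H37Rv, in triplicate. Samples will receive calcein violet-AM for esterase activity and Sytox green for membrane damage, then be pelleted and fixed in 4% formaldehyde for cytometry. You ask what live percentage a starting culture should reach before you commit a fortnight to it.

You too have a lethal step before the reading, and people tend to allow too much for such steps. Formaldehyde is your harsh treatment, and the dyes are your sensor. Excuse a reading of 60–70% as processing loss, and you could admit an ageing culture.

Both stains survive, although nobody has established why. On one laboratory's evidence, expect about 90–95% calcein-only and 0–5% Sytox-only. Take the calcein threshold from unstained cells, but draw the Sytox boundary around the whole stained, untreated live cluster. If a starter falls well short of 90%, check that gate and then the culture's age before adding any drug.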